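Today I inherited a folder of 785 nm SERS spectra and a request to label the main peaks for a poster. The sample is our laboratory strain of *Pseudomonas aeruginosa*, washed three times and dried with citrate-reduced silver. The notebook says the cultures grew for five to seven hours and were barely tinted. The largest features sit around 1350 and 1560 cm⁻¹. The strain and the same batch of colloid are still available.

My instinct is to write "purines", but these harvests were probably late exponential, which makes pyocyanin a serious candidate. Three washes say nothing about what remained inside the bacteria, and drying seems to let that material reach the silver. The faint tint is no reassurance either. A day-old, strongly coloured culture can give less pigment signal than these.

First I need pyocyanin, adenine, guanine and uracil spectra on that colloid, so I can compare complete patterns. Then I'll regrow the strain from OD 0.15 and take 3-, 6- and 24-hour samples, each brought to OD 0.3 and plated. I'll wash as before, dry for 90–180 minutes and average around the ring, making triplicates on three days.

Could it simply be leftover broth? Sterile medium, filtered final wash and blank colloid will check that. Supernatant from cells mixed with silver but never dried will show whether drying is needed.

This behaviour isn't established for every strain. I'll write "pyocyanin" only if the standard agrees, and put the harvest time beside the label.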